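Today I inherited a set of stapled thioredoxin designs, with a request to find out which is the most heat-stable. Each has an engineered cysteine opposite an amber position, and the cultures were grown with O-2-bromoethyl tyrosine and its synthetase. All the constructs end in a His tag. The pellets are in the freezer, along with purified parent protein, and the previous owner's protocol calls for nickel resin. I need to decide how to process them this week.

Is there any reason to reclone? His tagging with nickel purification can make good staple sites look bad through oligomer formation when the residue is chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine. For those, I would start untagged and use ion exchange. These cultures received O-2-bromoethyl tyrosine, which is less reactive and has worked with His tags. I will use the pellets and protocol as they are.

The tag is useful here, because chains that stopped at the amber codon lack it. I will clarify the lysates, bind them to nickel resin, wash with low imidazole, elute with high imidazole, and exchange all samples into the same buffer.

Then I will run reducing SDS-PAGE next to the parent, noting mobility shifts and any dimer as I would for any crosslinking design. Intact mass should show loss of HBr, about 81 Da, where the staple has formed. Once I know how completely each has closed, I will rank the variants by melting temperature and make sure the leaders still have reductase activity.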